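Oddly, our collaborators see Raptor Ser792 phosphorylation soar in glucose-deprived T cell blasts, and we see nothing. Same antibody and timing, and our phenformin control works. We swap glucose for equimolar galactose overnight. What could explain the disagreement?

The galactose is my best bet, assuming your collaborators simply omit glucose. T cell blasts can use galactose slowly and lean on glutamine-fuelled respiration, which may preserve enough ATP to keep AMPK quiet overnight. Phenformin shows that you can detect Raptor phosphorylation, but doesn't show that your swap causes energy stress.

Serum is the next suspect, since 10% undialysed FBS supplies roughly 0.5 mM glucose. Pyruvate, extra glutamine or a lower cell density could also cushion your cells. Exchange full recipes, and compare IL-2 and days since activation, because strongly glycolytic blasts feel withdrawal most.

To settle it, wash one batch twice and split it into 10 mM glucose, 10 mM galactose and no sugar, all with 10% dialysed FBS, 2 mM glutamine, matched IL-2 and no pyruvate. Harvest at one hour and overnight, keep the phenformin control, and blot for phospho-ACC Ser79 alongside phospho- and total Raptor. Check viability and lyse quickly, as prolonged sugar-free washes can activate AMPK in the controls.

If only the sugar-free cells respond, both labs are right and you have been doing different experiments. If they also stay flat, test their medium on your cells and yours on theirs to separate the medium from the cell preparation.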